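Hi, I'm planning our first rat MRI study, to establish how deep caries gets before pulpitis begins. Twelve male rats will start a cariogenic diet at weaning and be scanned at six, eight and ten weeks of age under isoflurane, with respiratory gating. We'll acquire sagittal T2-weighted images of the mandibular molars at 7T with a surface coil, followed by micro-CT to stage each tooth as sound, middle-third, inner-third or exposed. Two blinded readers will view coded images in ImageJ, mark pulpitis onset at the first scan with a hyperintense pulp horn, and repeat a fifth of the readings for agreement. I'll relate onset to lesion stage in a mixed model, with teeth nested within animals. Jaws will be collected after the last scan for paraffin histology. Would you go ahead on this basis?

The brightness your readers will mark comes from mobile water, so I want to know which water ends up in a pulp horn voxel. Inflammatory oedema is one source, but healthy pulp is already wet, vascular tissue that looks bright on T2 images against nearly black dentine. That is especially true in young rats with wide chambers. Because rigid walls limit swelling, inflammation may add little signal, and a normal horn could meet your criterion at the first scan.

Water also collects outside the pulp. Demineralized dentine takes up fluid, and cavities hold saliva and wet food. With slices of perhaps half a millimetre, as a rough estimate, a tiny horn can share a voxel with the lesion above it. That mixing increases as caries deepens, so it could produce a convincing relationship between depth and apparent pulpitis without any inflammation. Meanwhile, tertiary dentine can replace horn tissue and darken a diseased tooth.

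Breathing motion worries me less, given gating and a secured head. Reader agreement cannot settle the main problem, however, because both readers could reliably mark the same harmless water. Histology would help, but jaws collected at ten weeks cannot show whether a horn was inflamed at six, and by then few shallow lesions may remain.

I would not go ahead as written, because I am fairly sure the onset criterion risks counting normal pulp or lesion fluid as pulpitis. I would make two changes. First, replace the visual call with pulp T2 measurements, using registered micro-CT to exclude voxels overlapping the lesion and age-matched sound molars to define the normal range. Second, validate that measure in a small pilot, with histology immediately after scanning at each age, covering sound teeth and the different lesion depths. If MRI cannot separate inflamed from uninflamed pulps beneath similar lesions, that timed histology should supply your depth threshold.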